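How much should you remove to show that something is needed? Replacing every aromatic residue in the disordered parts of the protein TDP43 stops it forming droplets and impairs its RNA splicing. Yet two of those residues support splicing separately, and a narrower change stops droplets while largely sparing splicing. The most thorough removal can give the least specific answer.

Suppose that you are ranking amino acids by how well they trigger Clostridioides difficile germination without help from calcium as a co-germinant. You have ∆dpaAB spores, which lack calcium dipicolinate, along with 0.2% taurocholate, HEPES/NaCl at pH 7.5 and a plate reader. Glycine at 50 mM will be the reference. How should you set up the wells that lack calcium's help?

This job calls for switching off one activity of something that may have several. Remove all of it, and every resulting failure gets assigned to that activity. Chelating calcium corresponds to replacing every aromatic residue: germination also appears to need a low-micromolar trace, probably as a cofactor. An amino acid that works without the signal could therefore be scored as dependent on it. Here the narrower change is one of dose, so keep the trace.

1. Rank the amino acids in ordinary buffer, without chelator or resin treatment. Record this as "no added calcium".
2. Give comparison wells millimolar CaCl2.
3. Test depletion separately, starting with glycine. Titrate EGTA from zero to 50 µM, with close steps between 2 and 10 µM.
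4. At the lowest dose that largely blocks germination, compare no addition, EGTA, equimolar CaCl2, and both.
5. Report support for a trace requirement only if the calcium at least partly rescues and does not stimulate alone.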